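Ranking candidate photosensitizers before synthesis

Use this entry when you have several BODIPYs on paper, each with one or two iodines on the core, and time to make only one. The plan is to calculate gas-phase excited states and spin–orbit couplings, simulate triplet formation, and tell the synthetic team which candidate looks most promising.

1. Optimize each dye with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential, so that all start on equal terms.
2. Compute ten excited singlets and ten triplets with ADC(2) and each candidate functional. Bright singlets alone mislead: in these dyes B3LYP fits them while putting the iodine (n,π*) charge-transfer states over 1 eV too low.
3. Pair states by orbital character, because their order changes between methods.
4. Compare energies and couplings, especially for the (n,π*) and C–I σ* states. They carry the strong spin–orbit coupling on which your ranking depends.
5. Adopt M06-2X or Tamm–Dancoff BHLYP, since either removes most of the (n,π*) error. Accept BHLYP's poorer S1 energy in exchange. The demonstrated improvement is in energies and has not been established for yields.
6. Run surface hopping for every candidate with the same settings, starting from Tamm–Dancoff BHLYP-D3 with S0–S6 and T1–T10 so that the iodine states take part. Base your recommendation to the synthetic team on those runs.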